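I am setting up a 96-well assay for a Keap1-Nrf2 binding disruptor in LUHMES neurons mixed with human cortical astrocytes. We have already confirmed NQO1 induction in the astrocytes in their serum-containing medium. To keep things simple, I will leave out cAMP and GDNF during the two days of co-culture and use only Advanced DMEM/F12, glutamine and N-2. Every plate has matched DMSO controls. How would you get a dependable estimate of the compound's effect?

The word "Advanced" on your medium bottle is the detail that matters. That base with N-2 can raise Nrf2 activity in human astrocytes even when cAMP, GDNF and neurons are all absent. In co-culture, compounds acting on Keap1 can lose their effect entirely, so your likeliest estimate is about the same as DMSO. Matched controls will look unremarkable because they share the elevated baseline.

Spend your first plate on astrocytes alone, seeded as densely as in the mixed culture. Divide it among serum-containing maintenance medium, your simplified medium and Neurobasal with B-27. Include standard DMEM/F12 with N-2 if there is room. Keep the two-day exposure, and for roughly the last 30 hours add DMSO, your disruptor or 10 nM CDDO-Me as a reference.

Read NQO1, making sure that the highest rates still scale with lysate input. For each medium, divide its DMSO rate by the maintenance DMSO rate to get the baseline shift. Then divide its treated rates by its own DMSO rate to get induction. A large shift with a flat reference response suggests that the pathway has no room left. Because NQO1 has other inputs, follow up by checking that the shift disappears with Nrf2 siRNA and survives non-targeting siRNA.

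If you see that pattern, swap the base. Extra wells cannot recover the response, and adjusting additives is a poor bet. The cause is unidentified, and neither N-2 nor serum withdrawal has been implicated.

Choose a medium with a shift close to 1 and undiminished induction. I would start with Neurobasal/B-27, bearing in mind that the evidence is slight and comes from astrocyte monocultures given 20 mM extra KCl. Drug responses in standard DMEM/F12 are less certain. Finally, establish that neurons differentiate and induction persists in the mixed culture, and set your replicate number from that pilot's effect and scatter.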